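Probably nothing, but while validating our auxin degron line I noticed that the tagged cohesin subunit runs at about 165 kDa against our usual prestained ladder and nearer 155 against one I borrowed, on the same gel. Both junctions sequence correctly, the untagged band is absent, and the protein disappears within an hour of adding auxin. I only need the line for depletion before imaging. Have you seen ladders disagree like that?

Yes, prestained ladders commonly disagree by that much, and nothing here suggests a problem with your line. The attached dyes alter how the marker proteins migrate, and each manufacturer assigns apparent sizes in particular gel and buffer systems. A 10 kDa difference is only about 6% at this size, where the bands are compressed anyway.

Correct junctions, loss of the untagged band and depletion within an hour are the evidence that matters, so I would go straight on to imaging:

1. Use the auxin concentration you validated, with a matched vehicle control. An hour is enough by your western, and keeping treatment short limits secondary effects.
2. Keep auxin in the imaging medium and any live-cell washes, since the protein starts returning after washout. If you use IAA for live imaging, keep blue and UV exposure low because it is light sensitive.
3. Time depletion to suit your question. Cells entering mitosis without cohesin tend to arrest, so long treatments change the population you are looking at.

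For your records, note which ladder you used and stick with it so that your blots stay comparable.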